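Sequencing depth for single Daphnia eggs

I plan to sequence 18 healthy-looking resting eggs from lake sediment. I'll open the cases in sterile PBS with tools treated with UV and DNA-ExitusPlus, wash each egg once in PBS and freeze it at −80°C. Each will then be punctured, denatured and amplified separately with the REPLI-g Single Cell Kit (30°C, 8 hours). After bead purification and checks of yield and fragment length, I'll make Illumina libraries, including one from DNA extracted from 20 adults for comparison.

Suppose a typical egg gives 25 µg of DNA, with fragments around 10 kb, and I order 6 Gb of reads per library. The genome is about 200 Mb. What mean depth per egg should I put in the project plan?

Dividing 6 Gb by 200 Mb gives 30×, provided nearly every read comes from Daphnia. Single-cell amplification approaches that with clean, fresh cells whose DNA is long and readily released. Sediment eggs may lack these properties: a healthy-looking embryo can contain nicked or fragmented DNA, and one PBS wash leaves adherent microbes. Treating the tools does not clean the egg.

An intact embryo of roughly a thousand or more cells holds at least several hundred picograms of DNA, so matching it would take roughly 100,000 bacteria. A well-preserved, well-lysed egg can therefore work. However, the polymerase strongly favours long templates, and damage or poor release can cut usable egg DNA by orders of magnitude. Contaminants and nonspecific products then take over, still yielding 25 µg of 10 kb material. Neither the planned checks nor the adult library would reveal this.

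The plan should list 30× only as a ceiling. Expect very uneven results, with many eggs far below it and some near zero. A defensible mean requires shallow sequencing first: depth is 30× times the usable Daphnia fraction, so 10% gives 3×. Trial a brief dilute bleach wash with repeated rinses, include an amplification blank, and sequence deeply only the libraries that map well.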